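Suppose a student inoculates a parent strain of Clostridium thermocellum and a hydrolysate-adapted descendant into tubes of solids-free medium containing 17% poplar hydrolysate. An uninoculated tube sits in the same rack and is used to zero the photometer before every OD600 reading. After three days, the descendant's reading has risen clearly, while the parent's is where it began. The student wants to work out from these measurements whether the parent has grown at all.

A photometer reading combines light scattered by cells with light absorbed by the liquid. In the linear range, a culture measured against water gives W = C + S, where C is cell turbidity and S is dissolved color. The uninoculated tube gives B, so the student records

R = W − B = C − (B − S).

Writing F = B − S for the color removed gives ΔR = ΔC − ΔF. An unchanged reading establishes only that ΔC = ΔF. Both could be zero, or modest growth could match fading. Wild-type and adapted C. thermocellum can each lighten poplar hydrolysate until F exceeds C and R turns negative. F cannot exceed B, but its usual size is uncertain.

Finding C requires that culture's own S. Measure W, centrifuge the sample, and promptly measure the supernatant against water at identical dilution and path length. Then

C = W − S.

Repeat this for every tube from inoculation onward, and infer growth when ΔC exceeds replicate noise. The derivation assumes that only cells pellet, so spin uninoculated medium too, and check cell counts before declaring that the parent did not grow during those three days.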